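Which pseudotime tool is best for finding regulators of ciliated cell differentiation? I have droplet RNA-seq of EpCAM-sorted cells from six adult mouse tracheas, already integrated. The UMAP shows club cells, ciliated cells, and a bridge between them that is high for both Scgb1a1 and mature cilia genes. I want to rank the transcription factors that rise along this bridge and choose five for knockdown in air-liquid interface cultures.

Your ranking depends more on whether that bridge is real than on the tool. Club and ciliated cells share tight junctions, and pairs that survive digestion can pass a sorter. Estimated doublet rates can then reach about 30%, far beyond the loading prediction. Pseudotime will happily order those pairs by their share of ciliated RNA.

Go back to the unintegrated samples, cluster each, and score cell cycle to protect dividing cells. Then ask four questions about the bridge.

1. Are its UMI and gene counts higher than both parents' counts?
2. Does it lack genes distinguishing it from both?
3. Do DoubletFinder calls pile up there, using a 20% expected rate, pN = 0.25, and a swept pK?
4. Does its mean normalized profile correlate at 0.99 or above with the equal average of the club and ciliated means, beating either alone?

These are working thresholds, but four yeses justify removal as putative doublets. Merge, repeat at 10%, and only then fit trajectories. Keep cells with their own program, such as Deup1-positive precursors, and confirm them in tissue before choosing knockdowns.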